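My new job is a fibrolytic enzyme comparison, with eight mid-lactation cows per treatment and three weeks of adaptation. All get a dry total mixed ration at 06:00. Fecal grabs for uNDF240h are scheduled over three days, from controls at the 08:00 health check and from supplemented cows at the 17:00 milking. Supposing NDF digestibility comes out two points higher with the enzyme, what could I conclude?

The groups differ in when they are measured as well as in what they receive. Whenever a reading follows a daily cycle, two groups caught at different phases can differ with no treatment effect at all. Replication won't expose this, because every replicate carries the same offset.

My controls would be sampled two hours after feeding and my enzyme cows eleven hours after. Fecal marker changes between those times, probably with the uneven passage of digesta, and marker-rich samples calculate as better digested. The schedule favours the enzyme by enough to explain two points. I could end up crediting a useless product.

So that result would not establish a benefit. With this feeding routine, uNDF240h and calculated fiber digestibility tend to hit their low 0–4 hours after delivery and approach their high at about 12. I'll have both groups sampled at 14:00, the eight-hour mark, on all three days. If that slot is impossible, every cow gets sampled at 18:00 and again at the next morning's delivery, and I'll average the pair so that high and low should roughly cancel.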